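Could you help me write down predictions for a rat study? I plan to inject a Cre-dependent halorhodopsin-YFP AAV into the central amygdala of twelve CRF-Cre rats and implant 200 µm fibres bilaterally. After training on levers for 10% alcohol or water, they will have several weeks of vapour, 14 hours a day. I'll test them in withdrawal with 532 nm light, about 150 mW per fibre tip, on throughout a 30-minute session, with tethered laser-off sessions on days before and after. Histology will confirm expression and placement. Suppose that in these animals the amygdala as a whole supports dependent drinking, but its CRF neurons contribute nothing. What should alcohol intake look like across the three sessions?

Expect high intake in the first session, probably a drop with the light on, and possibly incomplete recovery afterwards, even though the CRF neurons contribute nothing.

The cause is heat. At 150 mW, you are using roughly ten to fifteen times the usual power, and green light is strongly absorbed by blood. Thirty continuous minutes should warm nearby tissue by many degrees, disrupting or even lesioning the amygdala that supports this drinking. Laser-off sessions cannot distinguish that from halorhodopsin inhibition, and normal water pressing wouldn't exclude it.

Use about 5 to 10 mW, add YFP-only rats given identical light, and check the histology for damage. Your hypothesis then predicts similar intake across all three sessions.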